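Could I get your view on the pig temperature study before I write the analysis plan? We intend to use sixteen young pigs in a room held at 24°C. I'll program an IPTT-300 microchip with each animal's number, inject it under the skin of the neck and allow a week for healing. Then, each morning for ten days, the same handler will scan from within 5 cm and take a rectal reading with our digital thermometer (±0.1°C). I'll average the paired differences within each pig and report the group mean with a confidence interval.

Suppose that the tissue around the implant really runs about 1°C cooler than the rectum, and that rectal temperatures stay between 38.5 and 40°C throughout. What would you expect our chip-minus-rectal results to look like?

I'd expect chip minus rectal to average about −1°C, with most or all of the sixteen pigs showing a negative mean and a confidence interval well clear of zero.

My first thought is whether the chips can read the temperatures they'll meet. Rectal values of 38.5 to 40°C put the implant tissue at about 37.5 to 39°C, comfortably inside the IPTT-300's calibrated range of roughly 32 to 43°C, so nothing should be clipped. Scanning distance determines whether you get a reading, but it doesn't alter the value. A week should let most of the insertion inflammation settle, and the steady room and morning schedule keep the conditions comparable.

Then there's measurement error. Each chip may have its own bias of a few tenths of a degree, and rectal readings vary a little with probe depth and handling. Ten days of averaging will shrink the daily noise, while the individual chip biases will remain as part of the spread between pigs. Your analysis handles that properly by treating the pig as the unit.

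As a rough illustration, if the pig means have a standard deviation of 0.3 to 0.4°C, the 95% interval with 15 degrees of freedom would extend about 0.2°C either side, giving something like −1.2 to −0.8°C. Single pairs will scatter more widely than that. I'd write the analysis plan as you've described it.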